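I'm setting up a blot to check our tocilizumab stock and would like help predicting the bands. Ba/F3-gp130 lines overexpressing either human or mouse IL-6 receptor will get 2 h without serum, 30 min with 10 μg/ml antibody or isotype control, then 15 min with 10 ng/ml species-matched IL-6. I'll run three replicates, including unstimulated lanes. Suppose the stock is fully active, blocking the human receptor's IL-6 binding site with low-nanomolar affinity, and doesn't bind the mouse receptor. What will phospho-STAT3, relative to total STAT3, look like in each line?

The two lines may differ in receptor number and signalling strength, and they receive different cytokines. Comparing each antibody lane with its own isotype lane removes most of those differences, but it doesn't automatically cancel the effect of receptor abundance on inhibition. Excess receptor could soak up the antibody, or leave enough unblocked receptors to sustain signalling.

Depletion is easy to size up. Your 10 μg/ml is about 67 nM antibody. Even a generous million receptors per cell, at a million cells per ml, amounts to only about 2 nM, so the antibody remains in large excess.

Spare receptors deserve a little more thought. With low-nanomolar affinity and a 30 minute head start, the antibody should occupy roughly 95–99% of the human receptors. IL-6 is present at only about 0.5 nM and has just 15 minutes to compete, provided you leave the antibody in during stimulation. For the blot to show little inhibition, the few percent of free receptors, only some of which will bind IL-6, would have to drive a nearly maximal response. A faint residual band is much more likely. Overexpression could shift an IC50 relative to natural cells, but it is unlikely to hide blockade at this dose.

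I would therefore expect the human-receptor line to show little phospho-STAT3 when unstimulated, a strong band with IL-6 plus isotype, and a band at or near baseline with IL-6 plus tocilizumab. The mouse-receptor line should also have a low baseline, but equally strong bands with isotype and tocilizumab. Total STAT3 should stay steady within each line. As rough estimates after baseline subtraction, the phospho-to-total ratio with tocilizumab should be 0–20% of the isotype value in the human-receptor line and about 100% in the mouse-receptor line.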